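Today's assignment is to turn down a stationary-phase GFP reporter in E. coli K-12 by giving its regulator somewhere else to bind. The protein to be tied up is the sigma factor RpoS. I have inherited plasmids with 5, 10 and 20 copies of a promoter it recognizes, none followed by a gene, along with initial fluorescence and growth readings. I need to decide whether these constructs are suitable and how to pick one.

My first question is whether the promoter is merely the surroundings of the binding site. For TetR it is, and lifting the operators out into a bare, spaced array makes a stronger decoy. Transcription initiation may hinder the repressor, although that mechanism is unproven.

My target, however, is a sigma factor. RpoS, as part of RNA polymerase holoenzyme, recognizes the promoter itself. Removing the promoter elements would remove the very sites I need. The inherited design is appropriate, and I will run an ordinary length series.

I will calculate sites per cell from promoter repeats multiplied by plasmid copy number. I will grow all three strains alongside one carrying the empty backbone, read them at the same stage of stationary phase, and plot fluorescence per unit of cell density against site count. Growth needs watching too, since RpoS serves many native genes. I will keep the shortest array that lowers the signal enough, then digest the plasmid after passaging to confirm that its repeats remain.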